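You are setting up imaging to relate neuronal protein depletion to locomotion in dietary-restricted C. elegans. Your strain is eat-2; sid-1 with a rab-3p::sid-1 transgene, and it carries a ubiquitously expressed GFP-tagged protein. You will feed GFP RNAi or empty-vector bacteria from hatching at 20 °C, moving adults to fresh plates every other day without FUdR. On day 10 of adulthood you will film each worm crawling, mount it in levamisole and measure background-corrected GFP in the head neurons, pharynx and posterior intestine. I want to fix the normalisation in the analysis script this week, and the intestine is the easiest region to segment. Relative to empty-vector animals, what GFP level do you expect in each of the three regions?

The sid-1 mutation should prevent most cells from importing feeding-derived RNA into their cytoplasm, while the transgene restores import wherever it is expressed. Ingested RNA can still cross the gut without intestinal SID-1, so the neurons should receive it. Exposure from hatching to day 10 allows ample time for depletion, although neurons vary in their response.

The eat-2 mutation reduces the RNA dose along with food intake, but continuous feeding should largely compensate. Transfers keep the bacteria fresh and remove progeny, and there is no FUdR to complicate matters. Brief levamisole exposure contracts the animal but should not change GFP abundance, and it comes after filming.

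The transgene is harder to dismiss. A neuronal promoter does not guarantee exclusively neuronal expression, and worm transgenes often show stray activity in the gut, particularly its posterior cells. The commonly used unc-54 downstream region can encourage this, although I do not know whether this construct contains it. Those cells meet the ingested RNA first, and silencing is amplified, so a little SID-1 acting over nearly two weeks could deplete GFP substantially. Pharyngeal muscle is less likely to have such leakage and is relatively resistant to feeding RNAi anyway.

Old intestine also contains autofluorescent granules that ordinary background subtraction leaves behind. They could make real silencing look mild. If intestinal GFP falls, dividing by it would understate neuronal depletion, and variation between worms could distort the relationship with crawling. The pharynx has a more manageable problem, because the nerve ring encircles its isthmus and a mask on the bulb muscle can mostly avoid neuronal light.

Relative to empty vector, I expect roughly 20 to 50% in head neurons, 90 to 100% in pharyngeal muscle and a variable 30 to 70% in posterior intestine. I would write the script to normalise to pharyngeal bulb muscle, checking in the first cohort that its unnormalised intensity matches between treatments. I am fairly sure about the neurons and pharynx, and consider intestinal loss more likely than not. The percentages are rough forecasts, but that risk outweighs the convenience of segmenting the gut.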